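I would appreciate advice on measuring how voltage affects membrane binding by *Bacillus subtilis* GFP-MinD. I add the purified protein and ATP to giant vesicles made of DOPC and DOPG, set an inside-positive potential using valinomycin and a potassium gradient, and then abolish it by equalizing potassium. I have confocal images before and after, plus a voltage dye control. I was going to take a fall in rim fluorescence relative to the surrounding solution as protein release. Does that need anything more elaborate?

Your ratio is the right measurement. The complication with valinomycin arises in living cells, where depolarization clusters MreB and is thought to gather fluid membrane domains into patches. A domain-following protein such as MurG then forms large foci while staying bound, and you have to assess small foci and cytosolic signal separately.

You are using purified protein on DOPC and DOPG vesicles. Those lipids form a uniform fluid bilayer, and there is no MreB to reorganize it, so that route to redistribution is absent.

Take an equatorial section through each vesicle at fixed, unsaturated settings. Subtract the detector background, average the intensity around the rim, and divide by the intensity of the nearby solution. Compare this ratio before and after removing the gradient. Keep protein concentration, ATP, osmolarity and ionic strength constant, and run a mock exchange that preserves the gradient to account for bleaching and handling. Repeat with independent vesicle preparations. If the dye confirms the voltage change and the ratio falls beyond the mock, report reduced membrane binding.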